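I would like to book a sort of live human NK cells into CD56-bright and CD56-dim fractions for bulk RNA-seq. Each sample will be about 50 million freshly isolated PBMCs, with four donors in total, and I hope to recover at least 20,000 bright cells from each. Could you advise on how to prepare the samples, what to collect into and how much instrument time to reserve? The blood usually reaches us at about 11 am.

Your target is realistic. Fifty million PBMCs usually contain 150,000 to 500,000 bright cells, leaving room for losses. I would enrich NK cells by negative magnetic selection first and book two donors per day, from 3 to 5 pm.

- Allow about three and a half hours for Ficoll, enrichment and staining, and keep the cells cold once stained.
- Stain for CD56, CD16, CD3, CD14, CD19 and viability. CD16 helps separate bright cells, which are negative or low, from dim cells. Bring unstained and single-stain controls.
- Filter through 35 to 40 µm mesh and bring the cells at 5 to 10 million per mL, in at least 300 µL of PBS with 2% FBS and 1 mM EDTA.
- With an 85 or 100 µm nozzle in purity mode, allow 30 minutes per enriched donor, plus setup and a purity check. Unenriched samples need about two hours each.
- Collect equal numbers of each fraction, ideally 20,000 to 50,000, into cold medium with 10% FBS in precoated low-bind tubes. Pellet, lyse in RLT Plus with reducing agent and freeze at −80°C.

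If bright cells are scarce, sort directly into 750 µL of TRIzol LS, keeping the sorted volume to 250 µL or less. Extract all eight samples together for low-input library preparation, and confirm approval for unfixed human cells when booking.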